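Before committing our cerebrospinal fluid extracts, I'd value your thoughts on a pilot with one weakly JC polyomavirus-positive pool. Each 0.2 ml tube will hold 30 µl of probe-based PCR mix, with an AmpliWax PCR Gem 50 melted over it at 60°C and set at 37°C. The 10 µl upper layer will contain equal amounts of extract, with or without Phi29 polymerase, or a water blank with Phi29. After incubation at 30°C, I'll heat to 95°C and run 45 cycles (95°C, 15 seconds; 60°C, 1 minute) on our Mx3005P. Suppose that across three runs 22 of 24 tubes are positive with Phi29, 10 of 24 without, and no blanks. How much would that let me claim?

On its face, Phi29 raises detection from about 42% to 92%. With 24 tubes per arm, that gap is well beyond plausible chance (Fisher's exact p is roughly 0.001 or less), and the clean blanks argue against contamination or signal from Phi29 itself.

Could the leftover wax distort that? The Mx3005P reads from above, so the light does pass through it. But the wax is essentially inert, is made for PCR, and should be a clear melt at your reading temperature of 60°C or above. Any modest dimming would also affect both arms, since every tube has the same bead. To create your result, it would have to hide positives selectively in tubes lacking Phi29, and I see no credible way for it to do that.

So the improvement stands. You can claim that Phi29 pre-amplification roughly doubled the detection rate for this weakly positive pool in your closed-tube format, across three runs, with no false positives among the blanks. That justifies moving on to the individual extracts.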